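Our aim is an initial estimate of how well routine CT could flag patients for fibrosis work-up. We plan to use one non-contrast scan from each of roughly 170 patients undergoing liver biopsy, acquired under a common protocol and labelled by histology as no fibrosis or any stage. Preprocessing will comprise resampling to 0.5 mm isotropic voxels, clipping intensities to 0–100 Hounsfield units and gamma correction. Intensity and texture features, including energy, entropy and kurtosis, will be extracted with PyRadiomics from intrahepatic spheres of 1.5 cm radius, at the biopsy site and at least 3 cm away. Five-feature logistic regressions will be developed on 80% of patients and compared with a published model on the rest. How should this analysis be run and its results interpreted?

Radiomic features summarise attenuation and its local pattern, so two spheres from one liver share both tissue characteristics and scan noise. We will therefore split by patient, stratified by fibrosis status, and confine scaling, feature selection and threshold choice to cross-validation within the roughly 136 development patients. The locked model and the published model will then be tested once on the remaining 34, reporting AUC, sensitivity and specificity for each sphere location. Similar performance at both locations would suggest that exact placement matters little. An AUC will carry a 95% interval of roughly ±0.15 to 0.2, too wide to rank similar models but adequate for an initial estimate. Discrimination clearly above chance would justify larger external validation.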